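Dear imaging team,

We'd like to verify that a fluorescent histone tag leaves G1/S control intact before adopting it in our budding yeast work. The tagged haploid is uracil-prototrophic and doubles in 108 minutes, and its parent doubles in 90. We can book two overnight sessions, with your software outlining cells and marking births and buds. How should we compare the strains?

Dear colleagues,

Your strains differ in a respect other than the one under test, so we need a readout that doesn't respond to it. Otherwise the side difference gets reported as the answer. Our ion-conductance microscope does this with charge: its probe hovers lower over strongly charged surfaces, turning charge differences into apparent height.

For you, the vulnerable readouts are size at budding and volume added. Growth rate alone would lower the tagged strain's log gain by about a sixth. You could blame the tag for weakening G1/S restraint, or pass it despite a 20% longer G1.

We'll compare minutes in G1 at matched birth size, which are known to change little in wild-type daughters doubling in 86–124 minutes. We'll follow 300 daughters per strain, born at least 100 minutes before the last frame, and average the differences in median duration across ten shared size bins. Please send independent parental cultures too, so that we can judge the tag's score against their scatter.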